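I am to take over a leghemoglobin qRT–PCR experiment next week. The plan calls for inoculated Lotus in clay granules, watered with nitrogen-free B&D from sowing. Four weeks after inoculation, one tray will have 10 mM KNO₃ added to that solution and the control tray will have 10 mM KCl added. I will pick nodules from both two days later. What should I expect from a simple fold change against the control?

I first need to know whether my denominator could already be repressed. That happens when controls get a little nitrate because it permits nodulation. In Lotus raised without it, even two days at 0.5 mM can lower leghemoglobin transcripts, shrinking the apparent effect of a larger dose.

My control tray, though, gets only nitrogen-free solution and KCl, so it provides a nitrate-free baseline of matching age. I expect lower transcripts in the KNO₃ tray, with no nitrate response hidden in the control. I'll calculate each gene's fold change as planned.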